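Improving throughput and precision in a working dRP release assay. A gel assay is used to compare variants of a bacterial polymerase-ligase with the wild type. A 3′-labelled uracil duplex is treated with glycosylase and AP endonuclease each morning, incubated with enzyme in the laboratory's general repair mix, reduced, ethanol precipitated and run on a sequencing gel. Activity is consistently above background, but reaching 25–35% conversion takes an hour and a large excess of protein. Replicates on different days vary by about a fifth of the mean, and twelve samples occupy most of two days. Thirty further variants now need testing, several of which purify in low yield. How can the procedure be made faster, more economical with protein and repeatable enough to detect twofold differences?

I'd optimise the reaction first, because an hour with excess protein for 30% conversion suggests that the general repair mix suits this enzyme poorly. Check that it supports gap filling: Bacillus subtilis LigD releases dRP efficiently only once the missing nucleotide is inserted, and your enzyme may share that need. Then batch the substrate and drop the precipitation.

1. Spend a day screening wild type. Compare the present mix with HEPES containing 5 mM magnesium or 0.6 mM manganese, each with no nucleotide, 10 µM templated dNTP or 10 µM matching NTP. Also test a pre-filled nick, with manganese or EDTA. Give its downstream strand an extra, unpaired, 5′-phosphorylated deoxyuridine, which glycosylase alone converts to dRP. If it works well, use it for the variants, so that polymerase defects don't masquerade as lyase defects. Then vary pH from 7 to 8 and salt from 20 to 100 mM. Give every condition an enzyme-free blank.

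2. Prepare one batch of labelled uracil duplex for the whole study. Generate the dRP with a fixed protocol, and test whether single-use aliquots survive at −80 °C. If background rises, freeze the untreated duplex and treat daily.

3. Shrink reactions to 5–10 µl with 1–5 nM DNA, 0.1 mg/ml BSA and low-binding tubes. Titrate wild type and choose a concentration below saturation, so that binding defects remain visible. A 10 µl reaction at 100 nM needs only 1 pmol.

4. Work in PCR strips with a multichannel pipette. Reduce with fresh borohydride, add formamide/EDTA once the fizzing stops, and load directly. Compare this once with precipitated samples, and dilute further if salt distorts the bands.

5. Use a labelled fragment of about 15–20 nucleotides, which should resolve on a shorter 20% urea gel. A fluorescent label removes drying and exposure.

6. Take three early time points, calculate product (including adenylated and ligated bands) as a fraction of each lane, subtract the matched blank and express rates relative to that day's wild type. Measure protein as the full-length band on a stained gel, since poor preparations are often less pure.

With 20% variation, three independent runs should generally reveal twofold differences. Screen everything in duplicate, then confirm hits with full time courses and a second preparation, including a mock purification to check for contaminating lyases. If neither filling nor buffer changes improve the rate, the enzyme is probably just slow, and parallel incubations will still recover most of the time.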